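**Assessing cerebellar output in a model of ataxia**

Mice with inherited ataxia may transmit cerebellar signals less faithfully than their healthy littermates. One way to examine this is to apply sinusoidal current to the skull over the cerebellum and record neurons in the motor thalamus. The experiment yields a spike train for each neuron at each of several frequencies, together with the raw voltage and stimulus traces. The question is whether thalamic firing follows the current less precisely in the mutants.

Precision must be distinguished from the number of preferred phases. Purkinje cells on opposing walls of a fold are probably excited by opposite directions of current, and a thalamic neuron influenced by both groups may fire at, say, 60° and 240°. If those peaks are equal, the conventional phase-locking value is almost zero, even with perfect timing. A mutant neuron with one broad peak could thus outscore a healthy neuron with two sharp ones.

The remedy is angle doubling, which sends both 60° and 240° to 120°. Begin with a phase histogram for each neuron and frequency, since shape varies with both. From the N phases θ, find

PLV1 = |mean(exp(iθ))| and PLV2 = |mean(exp(2iθ))|.

The larger of the pair determines whether the neuron responds, with 4.2/√N serving as a conservative threshold. Bursting may differ between genotypes, so establish chance in each by substituting cycle lengths unrelated to the stimulus or its harmonics. Make allowance for multiple frequencies, and verify that any group difference persists at other thresholds.

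A significant response is termed bimodal when PLV2 is larger than PLV1. A high PLV2 is not enough, because a narrow single peak also gives one. For each genotype, display both tuning curves and the proportion of bimodal cells. Compare like with like, as PLV2 matches PLV1 only when its peaks are half as wide.

Two peaks can also result from artifact harmonics or from spikes lost at the current's crest and trough. Remove a moving cycle-averaged template, since filtering out the fundamental leaves harmonics, and examine waveforms throughout the cycle. Then follow each peak's unwrapped phase across frequencies. Its slope in radians per hertz, divided by 2π, should correspond to several milliseconds.

In anesthetized rats, bimodality is most prominent where entrainment is strongest, but its range in mice must be read from the histograms. Finally, fewer bimodal cells would not prove that mutants have lost an input, because unequal opposing inputs look unimodal when locking weakens.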